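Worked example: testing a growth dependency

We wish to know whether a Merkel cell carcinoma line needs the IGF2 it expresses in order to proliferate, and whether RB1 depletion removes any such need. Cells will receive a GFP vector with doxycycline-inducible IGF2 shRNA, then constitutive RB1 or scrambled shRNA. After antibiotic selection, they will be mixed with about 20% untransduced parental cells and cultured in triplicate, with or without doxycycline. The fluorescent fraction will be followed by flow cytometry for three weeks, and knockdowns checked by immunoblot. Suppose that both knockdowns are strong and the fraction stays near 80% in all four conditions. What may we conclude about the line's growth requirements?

Let's follow the IGF2. Doxycycline induces the hairpin in green cells, their IGF2 message falls, and they make less protein. But IGF2 is secreted. It enters the medium and acts on IGF1 receptors and insulin receptor A on any cell it reaches. The parental cells keep making it, so the knockdown cells can use theirs. Our immunoblot shows that production fell, without telling us how much ligand the cells still receive.

Could a 20% minority supply enough? With a rough 90% knockdown, total production would be about 28% of normal, which may well sustain growth as ligand accumulates between feeds. Merkel lines also often grow in clumps, putting producers right beside recipients. Any serum IGFs or added insulin would contribute further.

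Now we follow it to the final number, which is a ratio. If the shared IGF2 is sufficient, both populations grow normally and we read 80%. If it becomes limiting, both slow together and we still read 80%. For the fraction to fall, cells would have to capture their own IGF2 preferentially before it escaped. That can happen, but we can't assume it for a soluble ligand. Sharing is therefore easily large enough to erase the effect we're looking for. The RB1 comparison inherits the problem, because there is no measured disadvantage to rescue.

We may conclude only that making its own IGF2 gives a cell no detectable competitive advantage in this mixture. The line could still depend on IGF2, and whether RB1 depletion bypasses that need remains unanswered. We should grow the transduced populations separately, without parental cells, with and without doxycycline in medium low in IGFs and insulin, and measure absolute cell numbers and secreted IGF2. A growth defect reversed by recombinant IGF2 would establish dependence, and its disappearance with RB1 shRNA would show bypass.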